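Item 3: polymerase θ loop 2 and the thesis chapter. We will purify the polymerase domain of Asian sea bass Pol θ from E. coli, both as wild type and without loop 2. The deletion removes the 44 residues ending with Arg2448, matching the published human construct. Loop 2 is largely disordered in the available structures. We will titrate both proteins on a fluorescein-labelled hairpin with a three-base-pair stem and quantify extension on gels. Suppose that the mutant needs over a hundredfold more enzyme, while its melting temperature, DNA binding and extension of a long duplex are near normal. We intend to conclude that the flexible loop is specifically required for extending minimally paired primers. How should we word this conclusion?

The gels would show that a protein missing 44 residues extends a short hairpin poorly. The chapter would say that a flexible loop is responsible. Between those statements I have to establish both that the defect is specific and that it belongs to the flexible part of what was removed.

Specificity looks well supported. A normal melting temperature argues against global misfolding, and normal extension of a long duplex argues against a damaged active site or a mostly dead preparation. A hundredfold shift is far beyond errors in protein concentration. The fluorescein and the hairpin's tendency to fray are the same for both proteins. Near-normal binding makes simple loss of affinity unlikely, although it cannot show that the primer end is held correctly.

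The attribution is less secure. Largely disordered does not mean that every deleted residue is disordered, and the deletion ends on an arginine, where the loop rejoins the folded polymerase. Pol θ grips its primer through basic residues contacting the phosphate backbone, and Arg2448 could be one of them. Losing one such contact might hardly matter on a long duplex, yet be crippling when only three base pairs hold the primer in place. Stability and overall binding could stay normal. That predicts every supposed result without any role for the flexible segment. Matching the human construct doesn't help, since the same boundaries would carry the same ambiguity.

Restoring that one residue tests the issue directly. If a deletion retaining Arg2448 recovers activity, the flexible segment was largely dispensable, whereas a persisting defect would support the loop interpretation.

Write: "Deleting the 44-residue segment comprising loop 2 and including Arg2448 selectively impairs extension of a minimally paired primer; this deletion does not distinguish the contribution of the flexible loop from that of Arg2448." Credit the loop itself only if a deletion retaining Arg2448 remains defective. I would be confident of the selective defect, but the arginine explaining it is a substantial, untested risk.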